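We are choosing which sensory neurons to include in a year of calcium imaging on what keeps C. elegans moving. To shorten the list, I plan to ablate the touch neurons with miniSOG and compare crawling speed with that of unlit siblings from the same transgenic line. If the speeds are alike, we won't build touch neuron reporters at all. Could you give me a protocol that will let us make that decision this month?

Base the decision first on whether your unlit worms crawl normally. Animals expressing miniSOG in touch neurons can move poorly without any light treatment, so a tie between lit and unlit siblings could cost you neurons that matter. Support for this comes from one strain, and labs get different results, so your own line's baseline is what counts.

1. Grow hermaphrodites to young adulthood at 20 °C on NGM seeded with OP50. Prepare dark carriers, transgene-free siblings, wild type and mec-4 mutants. Siblings reveal an effect of the transgene, while only wild type reveals a slow background.
2. Leave the plates in an isolated chamber for 30 minutes. Film on food under red light for 15 minutes at 20 Hz. Keep to hermaphrodites on food, because touch-insensitive males stay active and the hermaphrodite deficit is much smaller off food.
3. Compare speeds with plate effects accounted for. Expect the mec-4 animals to be slow, and correct the assay before continuing if they are not.
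4. If dark carriers match siblings and wild type, expose carriers and noncarriers to 470 nm light at 1.7 mW/mm² for 4 minutes. After about 18 hours in darkness, track them with unlit siblings.
5. If dark carriers fall behind either reference, try another line or silence the cells acutely. ACR1, a light-gated anion channel, slows crawling under green but not red light when expressed in touch neurons. Keep L4 larvae on 0.1 mM all-trans retinal for 16 hours, then compare 519 nm at 0.15 μW/mm² with 629 nm at 0.11 μW/mm². Run controls lacking retinal and lacking the expression driver.

Drop the touch neuron reporters on the strength of an ablation null only if dark carriers are normal and light alone has no effect. With a slow baseline, keep them in the imaging plan and run step 5.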